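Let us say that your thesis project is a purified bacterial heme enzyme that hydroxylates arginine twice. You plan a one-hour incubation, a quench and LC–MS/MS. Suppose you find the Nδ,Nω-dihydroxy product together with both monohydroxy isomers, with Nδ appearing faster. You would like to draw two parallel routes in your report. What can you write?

You can safely write, "Nδ forms faster and is the likely intermediate." Writing "the enzyme starts at either nitrogen" goes too far. Quenched supernatants lose their dihydroxyarginine within a week at room temperature while gaining monohydroxy signal, and product breakdown is the favored source of Nω.

So measure each isomer against an internal standard in sealed, protein-free aliquots that are fresh, an hour old and a week old. Does the first hour's growth explain the fresh Nω level? Until you know, draw no arrow to Nω.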